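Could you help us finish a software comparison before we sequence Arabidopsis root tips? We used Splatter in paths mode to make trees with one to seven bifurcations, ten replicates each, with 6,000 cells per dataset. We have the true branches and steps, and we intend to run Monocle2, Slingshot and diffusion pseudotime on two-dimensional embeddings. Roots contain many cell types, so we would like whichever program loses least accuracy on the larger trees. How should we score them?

Your choice depends most on whether those larger datasets still resemble their labelled trees. Splatter changes expression from waypoint to waypoint without steering clear of existing branches. As you add bifurcations, unrelated segments increasingly touch. Some programs jump these short-circuits far more readily than others, so the flattest accuracy curve may merely reflect tolerance of overlap.

1. Before scoring, colour each embedding by true branch and look for paths doubling back. Calculate the share of nearest-neighbour edges connecting branches that have no branchpoint in common. This index has not been validated, so check it against your plots.

2. Obtain that share from normalized expression as well as each embedding. If all show overlap, suspect the simulation. If just one embedding does, suspect that embedding.

3. Go beyond two dimensions, which can squash separate branches together. Allow more for larger trees, and try several settings.

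4. Plot the share against bifurcation count. Within each count, plot accuracy against the share. Let these diagnostics set your cutoff, keep the sizes with few short-circuits for your main result, and present the others apart.

5. Replace your fixed 6,000 cells with a fixed number per branch, or larger trees will also be more thinly sampled. Then rerun everything, including the checks, with a simulator built differently, such as PROSSTT.

6. Grade branch calls by normalized mutual information, which punishes both merged and split branches. Grade ordering on the longest true trajectory only, because parallel branches have no common order. Use gamma = (C − D)/(C + D), with C the correctly ordered cell pairs and D the reversed ones.

Adopt a program if it leads on well-separated trees from both simulators. A lead seen only amid overlap matters only if your root lineages overlap similarly. The evidence for this problem is limited and comes from PROSSTT's developers, so trust your own checks. If your branches separate properly, any decline has another cause.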